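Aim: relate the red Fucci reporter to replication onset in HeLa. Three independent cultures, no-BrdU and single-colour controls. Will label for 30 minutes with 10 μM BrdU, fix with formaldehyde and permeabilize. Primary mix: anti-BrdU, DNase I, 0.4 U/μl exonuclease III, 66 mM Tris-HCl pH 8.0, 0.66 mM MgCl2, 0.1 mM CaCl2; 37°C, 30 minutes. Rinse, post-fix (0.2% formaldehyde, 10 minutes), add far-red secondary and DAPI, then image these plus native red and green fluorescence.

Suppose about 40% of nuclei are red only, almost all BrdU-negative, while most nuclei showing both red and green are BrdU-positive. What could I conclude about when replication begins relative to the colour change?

I could conclude that replication begins at about the time green first becomes detectable, while red is still present. Red-only nuclei are essentially in G1, and most double-positive nuclei have already entered S phase, so red disappears after replication starts.

If replication began well before green appeared, a sizeable share of red-only nuclei would contain BrdU. If it waited until red had gone, the double-positive nuclei would be unlabelled. The few exceptions fit modest variation between cells and in detection thresholds. These counts give the order of events, without timing it to the minute.

Could BrdU detection distort the colours or miss replicating cells? Strong acid denaturation would damage the fluorescent proteins, but DNase I and exonuclease III expose BrdU at pH 8 and 37°C, conditions that both proteins tolerate. The labelled double-positive nuclei also show that all three signals are detectable in the same preparation, and the controls cover background and bleed-through. I can therefore use red alone to mark G1, and the arrival of green to mark approximate S-phase entry.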